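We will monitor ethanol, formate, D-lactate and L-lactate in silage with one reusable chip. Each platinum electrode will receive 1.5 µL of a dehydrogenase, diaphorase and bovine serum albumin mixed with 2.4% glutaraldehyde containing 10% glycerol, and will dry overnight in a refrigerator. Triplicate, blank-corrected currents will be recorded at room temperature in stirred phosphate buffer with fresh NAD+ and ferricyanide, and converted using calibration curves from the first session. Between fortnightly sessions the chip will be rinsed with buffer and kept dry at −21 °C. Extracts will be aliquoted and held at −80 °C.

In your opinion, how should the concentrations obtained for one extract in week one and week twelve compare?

The extract itself should change very little. Lactate and formate are stable at −80 °C, and ethanol should be retained in tightly sealed aliquots thawed once. Evaporation would require poor seals or prolonged open handling to matter, so the comparison mainly depends on whether the chip keeps its original sensitivity.

Each current depends on two immobilised enzymes and on transport through their film. Cross-linking, albumin, glycerol and cold storage all help preserve activity, but by week twelve the chip will have undergone about six cycles of thawing, soaking in stirred buffer, exposure to extract, drying and refreezing. The protective glycerol will largely wash out in the first session. Enzyme inactivation, film loss and fouling can then reduce the response. Fresh NAD+ and ferricyanide cannot restore it, and blank subtraction corrects an offset but not a changed slope.

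A large excess of enzyme could conceal some inactivation by keeping the response limited by diffusion. That reserve cannot be assumed for all four electrodes, particularly with relatively slow formate dehydrogenase or an alcohol dehydrogenase of limited stability. In the linear range, a 20% loss of sensitivity becomes a 20% underestimate with the original calibration. Losses of roughly tens of percent on at least some electrodes are plausible, although their size and order require measurement. Triplicates could agree closely throughout.

The week-twelve concentrations will therefore probably read lower than those from week one, by different amounts for the four analytes, even though the extract is unchanged. Analyte ratios may also shift and mimic a change in fermentation. Each electrode should be recalibrated at every session, with a frozen mixed standard run as a check, and the chip replaced when sensitivity or linear range becomes inadequate. With that correction, the two sets of concentrations should agree within assay precision.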